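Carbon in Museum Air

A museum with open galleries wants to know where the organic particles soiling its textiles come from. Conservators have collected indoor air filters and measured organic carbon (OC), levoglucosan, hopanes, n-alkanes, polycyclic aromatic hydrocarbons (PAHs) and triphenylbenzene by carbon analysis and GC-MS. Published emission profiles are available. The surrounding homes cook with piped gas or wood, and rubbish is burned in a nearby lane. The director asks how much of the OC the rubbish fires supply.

A hasty chemical mass balance that leaves out gas could overstate the rubbish contribution by roughly half. Gas may supply only 1–2% of OC, but its emissions can be very rich in PAHs. Without its profile, another source must explain those PAHs and brings much more carbon along. Triphenylbenzene cannot prevent this, because it is only one uncertainty-weighted constraint among many.

Include gas in the base run, although it has no unique tracer. Fit each marker as C_i = Σ_j F_ij S_j, where F is the marker-to-OC ratio and S is source OC. Judge small sources by their share of each marker, F_ij S_j/C_i. Omission is reasonable when every share is small.

Next, remove gas alone and compare all sources. R² and χ² may scarcely move, and unapportioned OC may shrink, so neither justifies the omission. Overpredicted triphenylbenzene suggests that rubbish is absorbing another source.

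Evidence for the size of this shift is limited. Report the base estimate with the range from your own reruns, including alternative garbage and wood profiles.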